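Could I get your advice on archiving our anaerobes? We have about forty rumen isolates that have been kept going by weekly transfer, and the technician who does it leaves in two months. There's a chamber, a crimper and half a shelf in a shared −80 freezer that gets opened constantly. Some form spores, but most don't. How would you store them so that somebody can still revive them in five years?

I'd freeze them all as anaerobic glycerol stocks in crimped serum vials, with a duplicate set in a quieter freezer in another building. Most rumen bacteria should last five years that way.

Check purity and confirm identities by 16S sequencing now, since weekly transfers invite mix-ups. Prepare 30% glycerol in each isolate's usual medium, gassed with CO₂, autoclaved and reduced with cysteine. In the chamber, mix it equally with late exponential culture, put 1 to 2 mL into 5 mL vials, and crimp with butyl stoppers. Ordinary cryovials let oxygen in.

Make six per isolate, split between the freezers, and reserve two as masters. Keep yours in closed boxes at the back, where temperature swings are smallest, and thaw each vial only once.

Aim to finish freezing by week three, then have the technician's successor revive every isolate from the written instructions alone. Thaw quickly, inoculate reduced medium at 5 to 10%, and allow a week. Keep transferring each strain until it passes. For failures, try concentrated cells or 5% DMSO. Any anaerobic fungi belong in liquid nitrogen, and spore formers can also be kept as spore suspensions at 4 °C.

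Test a few fragile strains yearly, and deposit irreplaceable ones with a culture collection. Before the technician leaves, record each strain's recipe, growth time and quirks, and freeze some clarified rumen fluid if your media use it.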